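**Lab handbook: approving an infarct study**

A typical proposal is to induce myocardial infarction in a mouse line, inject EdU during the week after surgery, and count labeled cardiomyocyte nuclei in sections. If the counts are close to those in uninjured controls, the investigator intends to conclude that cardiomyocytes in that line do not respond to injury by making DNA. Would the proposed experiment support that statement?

It would support a statement about that week only. In permanently ligated young adult FVB/NJ males, first-week labeling is about tenfold or more below the peak on days 12–15. For that model, require 200 µg EdU intraperitoneally daily on those days, with harvest on day 17. For other models, require these steps:

1. **Label separate groups on days 4–7 and 12–15.** Use at least three injured mice each, because the FVB/NJ timing may not transfer.
2. **Match doses and harvest two days after the last.** This leaves timing as the only difference.
3. **Identify nuclei by Tnnt2 intronic RNAscope.** Interstitial nuclei could otherwise inflate counts.
4. **Score thousands of nuclei blind, by zone.** Even the FVB/NJ peak reaches only about 0.5% at the border and 2% in the infarct.
5. **Inspect interstitial labeling.** Its absence suggests failed delivery or staining.
6. **Compare the windows.** Much higher late counts favor late dosing. Equal or higher early counts suggest different timing, given more than a few positives per heart.

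If only interstitial cells label in both groups, the response could be absent, too rare or missed. Restrict the claim to the days sampled, or add staggered four-day windows.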